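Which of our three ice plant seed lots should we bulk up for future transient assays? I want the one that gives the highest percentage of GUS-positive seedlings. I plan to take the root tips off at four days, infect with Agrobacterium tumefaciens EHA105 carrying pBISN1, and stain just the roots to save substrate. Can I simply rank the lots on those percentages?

No, because root scores would make even your best lot look untransformed. With that strain and vector, three- to five-day-old ice plant seedlings stain more often when their tips are removed, but the blue develops mostly in cotyledons, less often in hypocotyls, and not in roots. White roots therefore say nothing against a lot.

Keep trimming, stain the shoots, and inspect the cotyledons first. Should you change construct or assay later, compare equal amounts of all three organs beforehand. For now, divide seedlings with blue tissue by seedlings examined, and rank your lots on that fraction.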